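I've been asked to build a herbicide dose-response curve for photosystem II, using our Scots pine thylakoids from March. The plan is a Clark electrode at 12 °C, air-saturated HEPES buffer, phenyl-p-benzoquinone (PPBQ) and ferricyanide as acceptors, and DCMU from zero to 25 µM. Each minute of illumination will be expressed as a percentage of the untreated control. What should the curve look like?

My percentages assume that the signal belongs entirely to the reaction I'm inhibiting. Yet the sensor reports a concentration, which moves with everything that makes or uses the substance. If an opposing reaction survives the inhibitor, full inhibition reads below zero. If it also starts with the same stimulus, a baseline taken beforehand won't reveal it.

Pine thylakoids have such a reaction. They consume oxygen in the light, even with PPBQ and ferricyanide present. That cuts summer traces short and reverses early-spring ones, so I should expect my untreated control to slope downward. Nor will 25 µM DCMU give a flat line, since it stops water oxidation while uptake continues. I'd be dividing one negative number by another and calling it herbicide sensitivity.

The uptake needs oxygen, so I'll take that away at every dose. With buffer and acceptors in the closed chamber, I'll bubble nitrogen through a needle to zero. Adding thylakoids in darkness brings oxygen back, so I'll keep bubbling for about 8–10 seconds, until the reading is zero again. Then I'll stop the gas, seal without bubbles and promptly illuminate for 60 seconds. The control should now rise, with increasing doses bringing it toward flat. Because evolved oxygen can restart uptake, I'll build the curve from early linear slopes and label them net rates.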